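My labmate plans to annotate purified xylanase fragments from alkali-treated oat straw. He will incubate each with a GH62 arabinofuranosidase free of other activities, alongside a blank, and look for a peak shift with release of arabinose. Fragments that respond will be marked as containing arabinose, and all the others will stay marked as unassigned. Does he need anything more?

His plan is sound. Trouble arises when survival is taken to mean that arabinose is absent, because a GH62 is known to skip arabinoses on adjoining xyloses in grass xylan fragments. Interpreting survivors would call for a separate GH51 digest and, as labs report different outcomes, a check on known fragments. But he draws conclusions only from cleavage and leaves the rest unassigned. Arabinose released by a clean enzyme, and absent from the blank, came from the fragment. He should go ahead with GH62 alone.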